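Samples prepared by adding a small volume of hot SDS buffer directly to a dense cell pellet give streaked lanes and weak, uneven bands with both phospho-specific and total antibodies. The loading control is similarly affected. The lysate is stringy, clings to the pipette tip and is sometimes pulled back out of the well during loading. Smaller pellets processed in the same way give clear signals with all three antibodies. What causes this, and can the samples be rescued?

The cause is almost certainly genomic DNA, released from too many cells into too little buffer. It makes the lysate stringy, so lanes load unevenly and streak, and the dense pellet probably hasn't dissolved completely either. The samples can usually be rescued.

1. Dilute with 1x SDS sample buffer to the ratio that works for your smaller pellets, typically 100 to 200 µl per million mammalian cells if they are large, or about half that if they are small. This restores the excess of SDS over protein.

2. Shear the DNA with a probe sonicator, using three to five pulses of about five seconds at low power and keeping the tip submerged to avoid foam. Without one, pass the sample ten times through a 21-gauge needle and then a 25-gauge, or use a shredder spin column, which suits small volumes. Benzonase is a poor choice here because this much SDS inactivates it.

3. Heat at 95°C for five minutes, or 70°C for ten if the target tends to aggregate, adding fresh reducing agent to stored samples.

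4. Spin at about 16,000 g for ten minutes at room temperature, since SDS precipitates in the cold, and take the supernatant. It should drip from the tip without trailing a thread. If it doesn't, shear again.

5. Run one rescued sample at two or three loads beside a good small-pellet lysate, and check the membrane with Ponceau before using antibody. If it pipettes freely but still streaks, load less.

Total protein and the loading control should recover. Be more cautious with the phospho signal, because the centre of a clump may have denatured slowly enough for phosphatases to act. If phospho relative to total remains below that of an equivalently treated small pellet, prepare fresh samples for quantification.

Next time, scale the buffer to the cell number, flick the pellet loose before adding it, mix immediately and sonicate routinely.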